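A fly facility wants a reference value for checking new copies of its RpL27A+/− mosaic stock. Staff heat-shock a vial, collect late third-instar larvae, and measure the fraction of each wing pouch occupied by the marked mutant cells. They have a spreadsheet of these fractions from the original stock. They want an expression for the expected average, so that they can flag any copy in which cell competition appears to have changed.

A single average would flag healthy stocks whenever the sampled sex ratio shifted. Each disc comes from a male, with mean coverage M, or a female, with substantially higher mean F. For male fraction p, expected coverage is pM + (1 − p)F = F − p(F − M). Changing p by Δp therefore moves the average by −Δp(F − M), with competition unchanged. Fix p by sexing larvae, and compare each copy with same-sex originals heat-shocked alongside it. Assess competitive killing separately through border apoptosis, which shows no detectable sex difference.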